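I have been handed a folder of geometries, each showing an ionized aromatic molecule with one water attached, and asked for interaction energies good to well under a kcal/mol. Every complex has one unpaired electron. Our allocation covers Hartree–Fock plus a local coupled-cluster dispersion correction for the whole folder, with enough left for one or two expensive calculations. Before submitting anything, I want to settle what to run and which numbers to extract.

This is a job for open-shell HFLD. Its dispersion step needs a restricted determinant, and my instinct is to take everything from that determinant. But the reference energy is a separate decision, and it is the one that matters, since dispersion comes out nearly the same either way. For these complexes, unrestricted Hartree–Fock (UHF) tends to beat restricted open-shell (ROHF) and quasi-restricted (QRO) energies by several tenths of a kcal/mol, which is much of my error allowance. I distrust UHF in MP2, but that weakness does not follow it into HFLD.

First, I will run UHF on every complex and on both fragments in the basis of the complex. Complex minus fragments gives my counterpoise-corrected reference term. I must make sure my script reads the UHF energies rather than the QRO ones.

Second, I will compute dispersion with QROs and add it. I will use TightPNO with TCutPNO = 10⁻⁸ and extrapolate from aug-cc-pVTZ and aug-cc-pVQZ, watching for failed virtual orbital localization in the delocalized systems. I will not extrapolate the pair natural orbital space, because convergence there is not smooth.

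Third, I will record ⟨S²⟩ for each complex and each cation. If it stays near 0.75, I keep UHF. If it is off by more than about 0.2, UHF could be the worst choice, so I will also build ROHF and QRO totals. That figure is only a prompt to look harder, since nobody has calibrated it for my set.

Fourth, I will spend the spare time on DLPNO-CCSD(T) for a representative complex, and for one where the references disagree. The support for UHF is narrow enough to deserve this check.

Finally, I will inspect the local energy decomposition of those runs. A large nondispersive correlation term, as in hemibonding, means HFLD may underbind by several kcal/mol with any reference. Such complexes will need full DLPNO-CCSD(T).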